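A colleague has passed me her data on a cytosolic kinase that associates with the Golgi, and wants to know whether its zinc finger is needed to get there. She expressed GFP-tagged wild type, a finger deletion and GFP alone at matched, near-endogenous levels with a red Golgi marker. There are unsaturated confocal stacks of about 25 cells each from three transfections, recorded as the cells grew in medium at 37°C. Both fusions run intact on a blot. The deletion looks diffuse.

Can I trust that diffuse appearance? With a protein that shuttles on and off membranes, I would hesitate if the cells had been fixed and permeabilized. That can drain the cytosol and make a weak binder look normal, even while other mutants look dispersed, or it can remove protein that really was bound. The effect is inconsistent between proteins, and the way to check is to look live.

Her cells were growing in medium on the microscope, though. Nothing was extracted, so I can analyze the stacks as they are.

I'll outline the Golgi from the red channel using one threshold rule, subtract background, and express each cell's summed Golgi GFP as a percentage of its total GFP. Then I'll plot the three groups by transfection.

If the deletion falls consistently below wild type and near GFP alone, I'll tell her the zinc finger is required for efficient Golgi targeting, without claiming that binding is zero. She has no need to collect more images.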